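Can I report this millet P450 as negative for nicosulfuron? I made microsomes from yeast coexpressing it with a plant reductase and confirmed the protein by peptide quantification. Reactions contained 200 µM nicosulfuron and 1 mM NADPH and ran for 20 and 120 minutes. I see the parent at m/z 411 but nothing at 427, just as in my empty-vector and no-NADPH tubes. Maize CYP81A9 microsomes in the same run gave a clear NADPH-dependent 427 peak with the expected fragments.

Calling this inconclusive would undersell your result. A negative needs a second look when the format has never been shown to detect oxidation of that herbicide. For example, intact yeast can miss nicosulfuron turnover, and microsomes can miss pinoxaden turnover. You used microsomes, the right starting point for nicosulfuron, and CYP81A9 converted that very substrate in the same run. That control validates your assay, which expression alone could not do. Report "no detectable nicosulfuron hydroxylation under these conditions," with your controls and detection limit. You do not need to add whole-cell feeding.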